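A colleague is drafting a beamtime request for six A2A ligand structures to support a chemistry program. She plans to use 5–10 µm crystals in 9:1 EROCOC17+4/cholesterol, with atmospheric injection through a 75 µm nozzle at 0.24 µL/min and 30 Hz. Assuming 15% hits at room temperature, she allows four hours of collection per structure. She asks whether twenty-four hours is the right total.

The natural first move is to multiply six by four, but that builds in the cost of warm injection. Her system gives almost double the indexed patterns at 4 °C, despite indexing a smaller proportion of hits. Whether stream width or persistence in the beam matters more is unsettled. Halving the request would go too far, since reflection measurements increase by only about a third. Dividing twenty-four by 1.33 gives a sounder estimate. She should specify an insulated injector at 4 °C and request about eighteen collection hours, plus setup and contingency.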